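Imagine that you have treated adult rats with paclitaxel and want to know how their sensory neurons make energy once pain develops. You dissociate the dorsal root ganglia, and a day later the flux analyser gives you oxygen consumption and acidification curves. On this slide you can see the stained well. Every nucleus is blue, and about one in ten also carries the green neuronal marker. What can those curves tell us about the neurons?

You might reason that glia are plentiful and glycolytic, so they must produce much of the acid. Yet they can contribute very little to either curve, probably because the neurons dwarf them. Purify by reflex, and you may lose your largest neurons for nothing.

Let adhesion settle the question. On plain plastic, non-neuronal cells cling, while most neurons come off easily. So, shortly after plating, wash a set of sister wells several times. Next day, put them through the same assay as the complete cultures. Then stain and count, because a low signal is only informative if lots of non-neuronal cells are still there.

Now subtract background and take washed rate over mixed rate. Divide that by the fraction of non-neuronal cells retained. If you kept half, you double the ratio. That is their estimated share, and you need it for each readout, resting and stimulated.

When it is too small to explain the drug effect, you can forgo purification. The evidence is slim and covers overnight adult rat cultures, so measure your own share, ideally in treated animals too.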